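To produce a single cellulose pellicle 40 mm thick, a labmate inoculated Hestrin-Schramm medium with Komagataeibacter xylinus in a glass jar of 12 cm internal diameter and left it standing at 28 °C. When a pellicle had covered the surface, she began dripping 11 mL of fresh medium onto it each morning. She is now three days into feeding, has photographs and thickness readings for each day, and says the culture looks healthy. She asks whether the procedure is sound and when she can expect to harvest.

Her feed volume is reasonable, but she should start again with the pellicle anchored. Healthy early growth does not show that it will stay at the surface. As it gains weight, even this small feed can cover it, and a replacement will grow above. That can recur every few days, leaving 40 mm of sheets that slip apart.

The anchor should be woven stainless steel mesh with an aperture close to 1 mm, which lets cellulose grow through the weave yet releases it with little waste. She should resist choosing something finer for a cleaner peel, because at around 0.2 mm the pellicle just lies on top. A 2 mm weave embeds so firmly that more product stays behind.

She should suspend the mesh from the rim of the jar, horizontal and unable to shift, with comfortably more than 40 mm of space above it. After sterilising the jar and mesh, she should bring the inoculated medium exactly up to the mesh, so the first pellicle develops in its openings.

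Feeding starts once that pellicle has formed. The daily millilitres equal 0.1 times the internal area in square centimetres, so her 113 cm² jar still takes about 11 mL from above. The mesh stays at its original height throughout.

Her daily readings should rise by just under 1 mm, which puts harvest at roughly six to seven weeks of feeding. If liquid shows between layers, she should first confirm that the pellicle is still attached, then lower the feed if pooling persists.

At harvest she should peel the pellicle away, wash it and make a vertical cut. Laminations that hold together are normal, whereas sliding sheets mean failure. Keeping a jar without mesh on the same feed will let her see the effect of anchoring.

The aperture rests on limited qualitative evidence, and the feed is a working estimate. If her strain behaves differently, she should bracket both values and score attachment, delamination and cellulose remaining on the mesh.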